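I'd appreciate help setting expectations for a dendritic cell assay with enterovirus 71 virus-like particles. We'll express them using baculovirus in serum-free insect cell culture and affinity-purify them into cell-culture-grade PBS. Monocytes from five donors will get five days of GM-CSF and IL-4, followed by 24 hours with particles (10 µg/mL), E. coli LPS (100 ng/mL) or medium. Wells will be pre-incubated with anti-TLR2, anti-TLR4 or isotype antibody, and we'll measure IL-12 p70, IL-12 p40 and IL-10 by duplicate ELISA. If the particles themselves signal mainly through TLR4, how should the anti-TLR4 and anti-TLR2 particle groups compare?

If I imagine this giving a wrong answer with perfect controls, my first suspect is endotoxin. It would be blocked by anti-TLR4 and spared by anti-TLR2, just like a true particle signal. Dendritic cells can respond to roughly 0.1 to 1 ng/mL LPS, which here means 10 to 100 pg per microgram of particles. However, serum-free insect culture, affinity purification and cell-culture-grade PBS offer no obvious bacterial source. A dirty column could supply that much, but I think contamination is unlikely to dominate with clean equipment. An endotoxin assay on the final lot would cover this gap.

My other suspect is residual baculovirus, which could stimulate nucleic acid sensors that neither antibody blocks. Affinity purification should remove most of it, and a remnant would more likely leave some unblocked response than reverse the comparison.

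If the particles signal mainly through TLR4, I therefore expect the anti-TLR4 wells to contain clearly less IL-12 p40, IL-12 p70 and IL-10 than the anti-TLR2 wells, which should resemble the isotype wells. Inhibition will probably be partial, leaving values above medium alone, because antibody blockade is rarely complete. The LPS wells should show the same ordering, although 100 ng/mL can partly overcome the block. I would compare within each donor and expect p40 to be clearest, since p70 can sit near the detection limit without interferon gamma or CD40 stimulation.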